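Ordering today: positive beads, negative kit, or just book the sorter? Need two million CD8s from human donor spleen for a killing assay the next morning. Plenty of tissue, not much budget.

Order the positive CD8 beads. They're usually the cheapest route, typically give over 90% purity, and the cells generally kill well. Check that you have the matching magnet and columns.

Mash a few grams of spleen through a 70 µm strainer with some DNase, then run Ficoll. Start with about 100 million mononuclear cells, which at 5 to 15% CD8s should cover selection and overnight losses. Label according to the manufacturer's instructions in cold PBS with 0.5% BSA and 2 mM EDTA, and filter again just before loading, because spleen clogs columns. Rest overnight at one to two million per ml in complete RPMI, then recount.

Check an aliquot for CD3, CD8 and CD56, since some NK cells express CD8 and will come along. If your targets are NK-sensitive, or you need untouched cells, choose the negative kit instead, though purity can be lower with spleen than blood. The sorter is only worth the fees and cell stress if you need a defined subset.

Resting splenic CD8s won't kill much without a way to recognise the target. Unless your assay already provides one, use anti-CD3 with P815 cells, and include a no-antibody control to reveal background killing.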